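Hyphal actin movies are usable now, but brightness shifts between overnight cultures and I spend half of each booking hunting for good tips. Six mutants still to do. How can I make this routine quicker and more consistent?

I'd standardise the inoculum and find all your tips before filming any. Differences in culture age and density are the likeliest cause of both problems.

Assuming your strains sporulate, make counted stocks from plates of equal age. Seed eight-well glass-bottom chambers with roughly 1,000, 3,000 and 10,000 spores in 300 µl of minimal medium, then keep whichever density gives separate hyphae lying along the glass. Use one batch of medium and fix the temperature and incubation time, starting slow mutants earlier. If hyphae grow out of focus, invert an agar block from the colony edge onto a coverslip and allow 30 to 60 minutes for recovery.

On a prewarmed stage, run a quick brightfield tile scan, save 15 to 20 positions and revisit them two minutes later. Film those that are flat, isolated and extending, since choosing by brightness biases the comparison. Keep laser power, exposure and interval in a saved preset.

Run three mutants plus wild type per booking, aiming for ten tips each. Six bookings then give you three independent cultures per mutant.

If brightness still wanders, image a fluorescent reference slide each session. A changing slide implicates the microscope, while a steady one points to the cultures. If one strain is always brighter, check its reporter copy number, because excess probe can alter actin dynamics.

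If you use alcA-driven Lifeact in Aspergillus nidulans, even glycerol can give enough expression to stabilise cables. Should wild-type cables look long and sluggish, lower expression with 2% threonine plus 0.01% glucose before starting the mutants. The best glucose level may vary, so check that cables stay visible and dynamic.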